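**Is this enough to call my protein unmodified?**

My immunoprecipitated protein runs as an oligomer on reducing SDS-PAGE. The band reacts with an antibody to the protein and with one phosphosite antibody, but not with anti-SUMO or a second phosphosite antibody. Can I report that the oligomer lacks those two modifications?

**Best answer:** Not yet. Oligomers that withstand SDS can conceal some epitopes on a blot while leaving others accessible, so your working antibodies cannot vouch for the silent ones. Break the oligomer into monomers by prolonged incubation in reducing 2× SDS loading buffer. Conditions need testing, so start with 5 to 60 minutes at 95°C. Take the gentlest treatment that removes nearly all oligomer while increasing monomer. Probe those monomers beside your usual preparation. Believe a negative only when dissociation has succeeded and positive controls show up.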